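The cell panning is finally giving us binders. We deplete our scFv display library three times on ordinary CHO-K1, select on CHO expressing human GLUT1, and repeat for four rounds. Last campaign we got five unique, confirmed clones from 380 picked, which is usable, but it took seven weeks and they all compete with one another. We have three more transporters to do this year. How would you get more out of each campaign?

I'd change the depletion cells first. CHO-K1 expresses hamster GLUT1, which closely resembles human, so you may be discarding binders to conserved epitopes and funnelling selection towards one human-specific patch. GLUT1's small extracellular surface could also explain the competition. Testing your five clones against overexpressed hamster GLUT1 would help: failure to bind supports depletion bias.

1. Check each new transporter's CHO expression and extracellular conservation. Where both are high, knock out the hamster gene, and use that line for depletion and as the transfection host. If knockout impairs growth, use knockdown or a low-expressing host.
2. Stop at two or three rounds and deep sequence each output alongside a parallel selection on control cells. Recover or synthesise 30 to 50 target-enriched families, including rare ones. Round four often just amplifies the winners.
3. Run an arm masked with your dominant binder as soluble protein, at about 1 µM, to favour other epitopes.
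4. Alternate cells with target-bearing virus-like particles or nanodiscs if CHO binders dominate. Conformation-locking inhibitors, where available, can expose different surfaces.
5. Screen by flow with target and control cells differently dyed in one well, and bin epitopes before reformatting.

Build all three cell pairs now and pan in parallel to save the most time. Meanwhile, sequence your stored GLUT1 round two and three outputs, which may hold families that picking missed.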